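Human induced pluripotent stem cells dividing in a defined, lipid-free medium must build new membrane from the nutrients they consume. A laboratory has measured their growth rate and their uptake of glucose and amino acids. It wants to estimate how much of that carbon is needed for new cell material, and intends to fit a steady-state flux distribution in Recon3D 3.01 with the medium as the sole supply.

Growth at rate μ consumes generic acyl groups at cμ, where c is their positive biomass requirement. Steady state demands that synthesis + import = cμ. This model cannot synthesise Rtotal, Rtotal2 or Rtotal3, and import here comes from an artificial triglyceride source. Closing sinks therefore forces μ = 0.

Synthesis must be added. Assuming equal shares, CoA conservation gives the cytosolic reaction oleoyl-CoA + stearoyl-CoA + palmitoyl-CoA + octadecadienoyl-CoA ↔ 4 Rtotal-CoA. The remaining balances require Rtotal-CoA ↔ Rtotal2-CoA and Rtotal-CoA ↔ Rtotal3-CoA. Each donor must be synthesisable, ruling out linoleoyl-CoA. This makes growth feasible without validating lipid fluxes.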